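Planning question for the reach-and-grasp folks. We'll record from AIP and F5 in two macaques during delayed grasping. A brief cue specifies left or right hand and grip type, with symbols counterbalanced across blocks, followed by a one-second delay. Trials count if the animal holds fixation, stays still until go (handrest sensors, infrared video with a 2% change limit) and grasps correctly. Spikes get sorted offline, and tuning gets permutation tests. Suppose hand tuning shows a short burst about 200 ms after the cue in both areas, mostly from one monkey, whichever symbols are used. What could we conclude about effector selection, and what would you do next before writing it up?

Counterbalancing makes a response to one symbol's appearance unlikely, and fixation excludes large gaze shifts. Sorting errors would hardly follow the instructed hand at one latency, provided hands are interleaved. So suppose the burst is real and passes every permutation test. How could calling it effector selection still be wrong?

What else differs between left and right trials at 200 ms? The monkey may begin to respond. An animal that has learned the symbols could briefly tense or twitch the instructed hand, then settle down to wait. That would follow the cue's meaning through every symbol change. Both AIP and F5 carry movement-related signals, so a small motor command or its sensory consequences could appear in both.

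Do the stillness criteria exclude this? A handrest sensor can remain engaged while the fingers move, a twitch can stay under a 2% video limit, and an isometric contraction may be invisible. Accepted trials are only known to lack large movements. The burst's brevity and concentration in one monkey fit an individual motor habit, although electrode placement or a different preparation strategy could also explain them.

Covert attention to the instructed side is another possibility, and would limit how specifically the signal could be interpreted. But movement is the risk that would most change the paper, and it can be measured directly. Reanalysing the video could reveal a twitch, yet a negative result would leave muscle tension unresolved.

For now, the supportable conclusion is that activity briefly distinguishes the instructed hand, mainly in one animal. Before writing, I would record a few sessions with bilateral forearm and hand EMG alongside the spikes in both monkeys, aligned to the cue. If lateralised muscle activity accompanies the burst and tracks it across trials, I would report it as possibly movement-related and rest no selection claim on it. If the burst persists on trials with quiet muscles, I would present it as consistent with early effector selection, showing each monkey separately.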